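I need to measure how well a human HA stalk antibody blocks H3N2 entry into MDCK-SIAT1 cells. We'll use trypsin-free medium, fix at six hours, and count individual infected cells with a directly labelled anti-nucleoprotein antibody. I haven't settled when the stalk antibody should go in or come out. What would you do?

Leftover test antibody won't give false staining, since your detection uses no secondary antibody.

The timing matters whenever an inhibitor could act at several stages, because withdrawing it early conceals its later effects. In overnight assays of multicellular foci, a stalk antibody can lose most of its apparent potency if it is absent from the overlay, probably because spread goes unchecked.

That requires spread to contribute to the count. Six hours without trypsin gives you a single cycle, and each positive cell reports an entry event.

Use the conventional schedule. Preincubate virus with threefold antibody dilutions for an hour, adsorb for an hour at 37°C, wash, and add plain medium. Normalise counts to untreated wells and report the fitted EC50 as entry inhibition.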